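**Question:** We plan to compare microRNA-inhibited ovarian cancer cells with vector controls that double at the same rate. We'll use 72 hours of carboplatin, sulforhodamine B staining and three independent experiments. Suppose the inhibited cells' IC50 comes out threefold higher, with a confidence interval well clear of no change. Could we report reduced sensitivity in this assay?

**Best answer:** Unequal growth often distorts IC50 comparisons, but your doubling rates match.

You are also reading a slow response at one standard time, which can make "not yet" look like "never". With carboplatin, dying cells probably remain stainable for days, so sensitive and resistant lines may give the same 72-hour curve and a real difference gets dismissed.

That mistake requires an apparent absence of difference, however, and your supposed curves have already separated. Carboplatin shifts of a few-fold can be visible by 72 hours, and yours would show that the exposure was long enough to detect one.

So yes. Normalize each line to its own untreated wells, take the interval from the per-experiment log ratios, and report threefold resistance after 72 hours of exposure.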